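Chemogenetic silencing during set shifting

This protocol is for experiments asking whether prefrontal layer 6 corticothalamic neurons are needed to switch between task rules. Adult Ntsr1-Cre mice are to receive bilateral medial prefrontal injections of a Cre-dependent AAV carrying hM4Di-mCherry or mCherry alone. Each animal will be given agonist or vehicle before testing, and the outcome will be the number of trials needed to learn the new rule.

Establish which neurons will carry the receptor before preparing a behavioral cohort. Vehicle and mCherry controls cannot reveal that you silenced the wrong pathway.

Laboratories obtain conflicting prefrontal patterns with this driver. Mice listed as GN209 have shown mostly layer 6 cells, scattered layer 5 cells and dense mediodorsal thalamic axons. GN220 mice have shown an empty layer 6 and a modest number of layer 5a cells that heavily innervate the nucleus accumbens. The gene might mark a different cell class in higher-order cortex.

1. Find the founder in the colony records, then continue whichever it is. The disagreement may or may not come down to founder.
2. Inject a Cre-dependent reporter throughout the deep prefrontal layers of two or three adults. Cover both layers 5 and 6, so that placement does not decide the answer.
3. Inject motor cortex too. Labeling restricted to layer 6 there makes a defective virus or line unlikely, and keeps you from discarding a sound but surprising prefrontal injection.
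4. Enhance the reporter with antibody. Unstained sections lose thin axons and some cell bodies from view.
5. Counterstain for calbindin (layer 2/3), Ctip2 (layers 5b and 6) and FoxP2 (layer 6). These supply the boundaries, with layer 5a lying between the calbindin and Ctip2 bands.
6. Count cells within and above layer 6, and image both accumbens and mediodorsal thalamus. This step matters most, as it identifies the pathway that the agonist would suppress.
7. Repeat any injection yielding fewer than about 100 cells before concluding that a projection is missing. Sparse labeling can conceal one.
8. Choose the driver. Where layer 6 cells and thalamic axons prevail, start the cohort and describe the silencing as mainly corticothalamic. Where layer 5 cells and accumbens axons prevail, change to FoxP2-Cre, expecting mainly layer 6 with some layer 5 cells and additional axons in the ventral tegmental area. Take it through these steps, and begin behavior once it passes.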